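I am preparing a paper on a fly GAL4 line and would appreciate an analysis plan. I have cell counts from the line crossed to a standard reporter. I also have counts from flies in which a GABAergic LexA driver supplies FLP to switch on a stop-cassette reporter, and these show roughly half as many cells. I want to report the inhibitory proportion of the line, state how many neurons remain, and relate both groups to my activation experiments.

First, stain the parent genotype for GABA and measure the proportion there. In each animal, calculate:

GABAergic fraction = cells positive for both reporter and GABA / all reporter-positive cells.

The reporter-positive cells without GABA are your remainder. Both figures are sound because every cell you score carries the parent label.

Your existing counts lack that guarantee. They come from different genotypes and reporters, and an intersection can apparently label many neurons that were never in the parent count. Dividing would then overstate the proportion, and subtracting would understate the remainder. The discrepancy can be large, with transmitter intersections together approaching double the parent. Little is known about how common this is or what causes it, so no standard adjustment exists.

Second, to interpret the activation experiments, count the parent alongside its GABAergic, cholinergic and glutamatergic intersections, keeping conditions the same. Finding half as many cells in one intersection does not show where those cells belong.

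Third, total the three intersections. If they exceed the parent by more than counting error, they overlap, include outside cells, or both. Agreement proves little, since omissions can balance additions.

Fourth, stain all three for GABA. This gives the purity of the GABAergic intersection and reveals overlap with the others. An excess that persists among mutually exclusive classes points to outside labelling. Even a perfectly pure intersection can contain outside cells.

Fifth, compare cell locations, projections and reporter brightness across genotypes, and examine flies without FLP for leak. If you also want cholinergic or glutamatergic proportions, consider in situ hybridisation in the parent, because ChAT and VGlut antibodies stain somata poorly.

If you must submit before measuring within the parent, list the counts separately with genotype, spread and sample size, giving no proportion or remainder. Name each population for its drivers, and say that outside neurons could contribute to the behaviour.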